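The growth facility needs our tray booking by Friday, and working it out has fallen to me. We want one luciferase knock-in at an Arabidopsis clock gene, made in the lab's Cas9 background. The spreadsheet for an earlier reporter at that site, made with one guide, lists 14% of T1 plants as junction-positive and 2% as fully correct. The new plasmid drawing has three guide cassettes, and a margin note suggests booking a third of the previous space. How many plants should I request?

The booking depends on the precise rate p, meaning the fraction of plants whose correct full-length allele amplifies with primers outside both arms. For a 95% chance of at least one, I need about 3/p transformants. At 2% that is 150. Using the junction figure would give about 21, far too few.

I cannot divide by three for the new plasmid. Our guide already works reasonably well, so more cassettes, whether copies or different guides, may add no cutting and could lower p severalfold. A fourfold drop would mean 600 plants, and junction positives might stay common enough to give no warning. Extra cassettes are mainly worth trying where single guides target poorly.

I will therefore ask for the plasmid to be redrawn with one cassette and book 150 places, plus a reserve because p is approximate. Support for this is narrow and other labs report mixed outcomes. If we want to check the triple design, it gets its own trays beside the single, and I will compare precise counts with Fisher's exact test.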